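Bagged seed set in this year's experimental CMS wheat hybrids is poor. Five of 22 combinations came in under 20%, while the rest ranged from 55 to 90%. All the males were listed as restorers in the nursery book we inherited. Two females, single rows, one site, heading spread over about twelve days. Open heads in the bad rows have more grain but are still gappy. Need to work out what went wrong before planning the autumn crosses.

My best bet is that some listed males restore weakly, are mixed or mislabelled, or restore a different cytoplasm. Extra grain on open heads fits pollen shortage. Arrange the 22 results by male, female and heading date.

- If a male fails on both females, replace him. Fertile and sterile plants within a row suggest impure seed, so reselect through single-plant testcrosses.
- If failures follow one female, she is probably harder to restore and needs stronger males. Confirm her cytoplasm too.
- If failures share heading dates, check for heat or cold from booting to flowering, and retest. Gappy bagged heads on normal wheat would implicate weather or bags.

This autumn, use your best males, ideally those above 80%. Retest the five failures beside good hybrids at two sowing dates, staining pollen and hand-pollinating some heads to check female fertility.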